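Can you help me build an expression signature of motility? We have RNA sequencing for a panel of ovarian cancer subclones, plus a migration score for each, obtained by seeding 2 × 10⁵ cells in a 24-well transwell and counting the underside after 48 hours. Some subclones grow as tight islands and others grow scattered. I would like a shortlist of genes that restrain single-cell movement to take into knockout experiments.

Most people would start by correlating expression with those scores. That risks selecting adhesion genes, because crowded, cohesive clones can stay above the membrane and rank as slow despite moving well alone.

Rescore first with about 2 × 10⁴ cells per insert, alongside your original density. Pilot island-forming and scattered clones at 4, 8 and 16 hours, below their doubling times. Fix as soon as whole-membrane counts are usable, while the sparse cells on top remain mostly unclustered. Compare each clone with a common reference at matched times. If density changes those ratios, report both sets and build the signature from the sparse scores.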